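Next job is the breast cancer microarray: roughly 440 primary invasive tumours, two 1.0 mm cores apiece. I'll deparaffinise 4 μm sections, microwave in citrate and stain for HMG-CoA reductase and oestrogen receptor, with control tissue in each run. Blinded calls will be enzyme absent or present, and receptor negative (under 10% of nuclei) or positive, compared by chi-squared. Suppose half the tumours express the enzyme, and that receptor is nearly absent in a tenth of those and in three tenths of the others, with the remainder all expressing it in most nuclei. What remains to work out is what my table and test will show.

With 440 evaluable tumours, 220 would express the enzyme and 220 would not. A tenth of the first group gives 22 with almost no receptor, and three tenths of the second gives 66. The question is whether the scoring would preserve those counts.

Reducing graded staining to a single 10% cut-off could hide or distort an association if many tumours lay near the threshold, where small differences in retrieval or judgement change the call. Here, however, receptor is either nearly absent or present in most nuclei. A tumour would need to be misread by a wide margin to cross the line, and any reasonable cut-off between the two groups would give essentially the same table.

Core sampling could also miss patchy expression or lose cases. Two 1.0 mm cores should represent such polarised receptor staining well, while occasional errors in enzyme calls would tend to weaken the association slightly. Even losing a fifth of the tumours at random would leave chi-squared near 22, far above the 3.84 needed for significance at the 5% level.

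The table should therefore show about 198 receptor-positive and 22 receptor-negative tumours with enzyme present, against 154 positive and 66 negative with enzyme absent. Independence would predict 176 positive and 44 negative in each row, so every cell differs from expectation by 22. Chi-squared is 2 × (484/176 + 484/44) = 27.5 on one degree of freedom, or about 26.3 with continuity correction, giving p below 0.000001. The result is a clear positive association between HMG-CoA reductase and oestrogen receptor expression, with 90% versus 70% receptor positivity and an odds ratio of about 3.9.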